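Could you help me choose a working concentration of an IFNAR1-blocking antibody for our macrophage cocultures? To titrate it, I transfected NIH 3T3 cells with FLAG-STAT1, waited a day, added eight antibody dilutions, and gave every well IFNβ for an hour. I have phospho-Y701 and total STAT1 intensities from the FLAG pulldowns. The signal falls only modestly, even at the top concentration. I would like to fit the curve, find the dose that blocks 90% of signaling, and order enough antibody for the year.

Hold the order until you know what complete blockade looks like. Overexpressed STAT1 can be phosphorylated on Y701 without IFNAR1, and that material comes down on FLAG beads too. Even a perfect antibody could leave a strong band, so a curve forced toward zero would mislead you. This behavior is thinly documented and varies between systems, so test for it.

1. Run wild-type and IFNAR1-knockout cells with and without IFNβ, each untransfected, with empty vector, and with several FLAG-STAT1 amounts. Blot the inputs. Knockout signal that climbs with STAT1 dose implicates overexpression, while empty-vector signal confined to wild-type cells implicates secreted interferon.
2. Most importantly, repeat the antibody series on endogenous STAT1 in untransfected cells, keeping the untreated and knockout controls. Your question needs no tag.
3. Calculate R = phospho-Y701/total STAT1. Confirm that IFNβ raises R clearly in wild-type cells only.
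4. Fit the remaining response, (R with antibody and IFNβ − R untreated)/(R with IFNβ alone − R untreated), against concentration.

Read off where that curve reaches 0.1, and confirm the dose in your cocultures.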